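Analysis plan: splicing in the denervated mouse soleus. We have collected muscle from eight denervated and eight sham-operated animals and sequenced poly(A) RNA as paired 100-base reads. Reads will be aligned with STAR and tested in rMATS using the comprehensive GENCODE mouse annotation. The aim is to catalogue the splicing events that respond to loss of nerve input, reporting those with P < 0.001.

The annotation covers many tissues, so it lists isoforms that soleus never makes. Because rMATS builds candidate events from it, these isoforms can substantially lengthen the significant list from identical reads, adding both real events and structures absent from muscle. Our cutoff will not remove every false one, since it tests changing counts without establishing that both paths exist.

We will therefore verify each path separately. It must fit a transcript supported by long reads or independent muscle evidence or, failing that, have split reads across every defining junction. Both inclusion junctions of a cassette exon will be counted individually, with groups pooled to preserve true switches.

Using the same alignments, we will also run an annotation restricted to isoforms supported in either group. We will match events by coordinates, allowing swapped path labels, and flag calls unique to the comprehensive run, keeping those that pass verification.

These checks are not a validated filter. We will report each run's unsupported fraction at several minimum read counts and confirm key events by RT-PCR.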